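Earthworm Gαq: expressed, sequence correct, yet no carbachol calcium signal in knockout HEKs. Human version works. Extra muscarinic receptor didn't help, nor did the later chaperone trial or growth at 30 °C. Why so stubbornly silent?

My best bet is poor folding plus weak receptor coupling, so fixing either alone leaves it silent. Try both remedies together: 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish, titrating carbachol to 100 µM at 48 hours. This can rescue nematode Gαq, but results vary between labs, so check against each addition alone, with matched controls lacking Gαq.

Check the construct design too. A C-terminal tag blocks receptor coupling, while an N-terminal tag or wrongly predicted start can disrupt palmitoylation and Gβγ binding. Go untagged, and align against other annelid Gαq proteins, since a perfect clone can match a faulty gene model. A band doesn't prove folding or targeting. If it remains cytosolic, try the human N-terminus and extra Gβγ.

Next comes receptor recognition too poor for extra receptor to overcome. If the C-terminal tail differs, swap in the human one or try an earthworm receptor. Failure to activate human PLCβ is less likely, since that interaction is well conserved.

If the combination fails, the quickest discriminator is the constitutively active mutant, equivalent to human Q209L. Compare it with human Q209L, both wild types and vector, with and without RIC-8A, measuring IP1 at 24 hours after an hour in lithium. Avoid calcium here, because chronic activation can deplete stores. High IP1 means it folds and drives PLCβ, so pursue receptor and Gβγ coupling. No rise points to folding, targeting or PLCβ, and membrane fractionation will help narrow that down.

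If it stays silent, map the defect with human/earthworm chimeras or move to insect cells.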